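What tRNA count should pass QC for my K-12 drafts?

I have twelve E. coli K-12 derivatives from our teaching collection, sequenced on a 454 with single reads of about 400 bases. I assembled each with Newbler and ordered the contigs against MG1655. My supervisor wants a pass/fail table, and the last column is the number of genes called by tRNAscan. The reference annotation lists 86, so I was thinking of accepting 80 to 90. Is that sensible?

Centre the window on about 46 and provisionally accept 39–53. Your proposed range would fail good assemblies.

Many K-12 tRNA genes sit in tandem arrays or rRNA operons. Repeats longer than a read break contigs, and the whole locus often disappears from the final sequence, particularly when ordering discards short contigs. Don't assume that one copy of each repeated gene remains, because that still sets the target too high. Expect to lose about half of the total, even in a draft of nearly full length.

The window is a rough guide from one strain background and pipeline, so check it yourself. Process several trusted assemblies identically and recentre on their median. State whether you scan all contigs or only the ordered sequence, and run tRNAscan on MG1655 too, to separate annotation differences from assembly losses.

Align any outlier to the reference. Genes missing at shared repeat breaks are expected, whereas a missing isolated tRNA in unique sequence deserves investigation. More of the same reads won't restore the arrays, and contig number is a better guide to inadequate depth.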